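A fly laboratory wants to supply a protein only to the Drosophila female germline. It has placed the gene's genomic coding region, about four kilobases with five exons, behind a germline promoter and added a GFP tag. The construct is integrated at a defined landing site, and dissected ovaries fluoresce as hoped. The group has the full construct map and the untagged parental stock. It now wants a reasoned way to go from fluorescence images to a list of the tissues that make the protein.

Five exons in a genomic fragment means four native introns, and any of them could hold an enhancer. The procedure follows from tracing how DNA becomes brightness.

Transcription responds to regulatory elements throughout a construct. The possible tissues are therefore those of the promoter plus those contributed by other retained sequence, and starting from the promoter alone can undercount them. In C. elegans, single-copy germline transgenes can be expressed in the intestine too, possibly through intronic GATA-factor sites. That cause is unproven and gives no frequency for flies, so begin by listing all native sequence in this construct.

Next, scan the introns for sites of tissue-defining factors, including gut GATA factors. Introns of total length L offer about L positions on each of two strands. If base composition gives a match probability p per position, chance supplies about 2Lp hits. Short motifs are thus common, and hits only add candidate tissues to the germline prediction.

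Now consider the image, which provides the real test. Measured intensity equals tag fluorescence plus background, including autofluorescence. Untagged flies supply the background term, so:

Tag signal ≈ transgenic tissue intensity − mean untagged tissue intensity.

This holds only with matched age, sex, diet and imaging. Survey the whole animal, including the gut, and include long exposures. Because background varies, judge the remainder against the spread among controls. Believe it more if it is confined to the GFP channel and recurs in independent insertions.

Protein in a tissue was either made there or imported, so look for local transgene RNA. To test the introns, compare mutated sites or synthetic introns at the same landing site. If signal survives, examine the promoter, untranslated regions and insertion site.

For strict restriction, consider cDNA with synthetic introns and verify it too. Assign a site of action only if rescue survives removal of the extra expression, and examine the endogenous product before claiming native expression elsewhere.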